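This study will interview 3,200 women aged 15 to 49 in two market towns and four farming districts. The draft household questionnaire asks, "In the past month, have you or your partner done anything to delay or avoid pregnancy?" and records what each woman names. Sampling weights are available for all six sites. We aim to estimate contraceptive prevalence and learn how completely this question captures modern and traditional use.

**Measurement.** Interviewers will next describe and ask about every unmentioned method for the same month, whatever the first answer, and record these responses separately. Probing only for traditional methods would be inadequate, because even implant and injectable reports can double in some settings.

**Estimation.** Only withdrawal and periodic abstinence will count as traditional. Before and after prompting, we will estimate weighted shares for modern use only (M), traditional use only (T), both (C) and neither. The modern gain is ΔM + ΔC.

**Hypothesis.** Under most-effective-method coding, we expect the modern gain to exceed the traditional gain, ΔT, in percentage points. We will also report the any-use traditional gain, ΔT + ΔC, which includes concurrent users and may fall on either side of the modern gain.

**Checks.** The fall in nonuse must equal ΔM + ΔC + ΔT. A before-and-after cross-tabulation will separate newly identified users from women adding methods. Because existing evidence is mixed and overreporting is possible, the field team should pilot locally, examine each method by site, and check large gains against interviewer patterns and insertion or injection dates.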